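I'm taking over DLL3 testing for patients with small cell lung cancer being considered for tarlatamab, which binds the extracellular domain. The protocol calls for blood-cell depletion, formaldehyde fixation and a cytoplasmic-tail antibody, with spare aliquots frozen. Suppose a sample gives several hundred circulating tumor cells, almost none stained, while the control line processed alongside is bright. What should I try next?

Most people would suspect a failed staining run, but the bright control argues against that.

What bothers me more is that I'd be judging a whole molecule by one small patch, checked on somebody else's version. A detector is blind to variants without the feature it recognises, and that blindness looks exactly like absence. People sequencing deep rock face something similar when they screen for contaminants with lists drawn mainly from bacteria. Stray archaea raise no flag, so the data seem clean.

My antibody is the list, and DLL3 with a different tail would be the unlisted organism. I would underestimate the target and might steer someone away from a useful drug. Counting more cells would simply repeat the error.

Altered splicing can apparently do this, leaving abundant cells tail-negative while the tumor responds to tarlatamab. The evidence is too slim to say how often, and my control knows nothing of this patient's splicing.

So I'll stain a spare pretreatment aliquot for the extracellular domain, ideally without permeabilizing. I'll also amplify and sequence the transcript's tail-encoding region beside the positive line. Extracellular signal plus altered splicing would point to a false negative, whereas two negative stains and little transcript would favor low expression. Meanwhile, my report will say, "DLL3 cytoplasmic epitope not detected; tarlatamab binding undetermined."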